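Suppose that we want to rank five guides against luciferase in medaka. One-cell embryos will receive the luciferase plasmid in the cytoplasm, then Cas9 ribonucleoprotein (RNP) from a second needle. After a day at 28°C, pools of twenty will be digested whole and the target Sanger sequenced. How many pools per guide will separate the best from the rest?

Cutting before injection is no concern, since plasmid and enzyme never share a needle. What matters is that one percentage will describe molecules from different compartments. Whenever a responsive part is averaged with an unresponsive one, its change shrinks. In a rubber-hand illusion, using a hand of the wrong side weakens the feeling of owning it but largely spares the feeling of touch, so a score that merges the two can miss the effect.

Here cytoplasmic plasmid probably escapes editing, which occurs mainly in nuclei. In zebrafish, whole-embryo DNA can make active guides look dead. If medaka behave alike, extra pools will merely repeat the underestimate.

Settle the preparation before the number. Homogenise twenty dechorionated embryos on ice, pellet them, and spin the resuspended pellet twice through 1 M sucrose at 5,000 × g for 8 minutes. Start with twice your genomic RNP dose, as in zebrafish. Sequence nuclei and saved supernatant: the nuclei should show more indels if the suspicion holds. Then calculate replication from the scatter among nuclear preparations.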